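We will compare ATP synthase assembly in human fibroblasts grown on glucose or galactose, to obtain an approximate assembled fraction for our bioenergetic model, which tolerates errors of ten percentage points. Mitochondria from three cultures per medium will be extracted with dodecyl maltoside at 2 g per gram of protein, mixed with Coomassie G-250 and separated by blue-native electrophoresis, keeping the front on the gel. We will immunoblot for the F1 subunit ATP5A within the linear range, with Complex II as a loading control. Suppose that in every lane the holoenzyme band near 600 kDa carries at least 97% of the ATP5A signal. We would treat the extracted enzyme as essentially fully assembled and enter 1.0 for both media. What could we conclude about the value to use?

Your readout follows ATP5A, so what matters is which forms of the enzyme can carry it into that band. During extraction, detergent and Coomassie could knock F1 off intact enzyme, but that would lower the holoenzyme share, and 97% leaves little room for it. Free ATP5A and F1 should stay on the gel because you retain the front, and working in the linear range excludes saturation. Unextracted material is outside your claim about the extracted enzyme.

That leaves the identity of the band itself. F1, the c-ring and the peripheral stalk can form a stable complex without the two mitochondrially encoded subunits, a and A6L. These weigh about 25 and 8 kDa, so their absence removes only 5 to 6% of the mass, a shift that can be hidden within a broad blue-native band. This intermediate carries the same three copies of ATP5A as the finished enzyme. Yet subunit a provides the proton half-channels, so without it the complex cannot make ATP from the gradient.

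For your model, though, the issue is whether enough of it could plausibly be present to push the true fraction below 0.9. With at most 3% of the signal elsewhere, the intermediate would need to account for more than about 7 to 10% of all ATP5A. Such complexes accumulate chiefly when the mitochondrially encoded subunits are in short supply, as with loss of mitochondrial DNA or defective translation. You describe no such defect, and growth on galactose itself depends on working oxidative phosphorylation.

The blot also argues against a backlog. Incomplete complexes tend to be less stable during extraction and electrophoresis, so a sizeable pool would usually be accompanied by smaller F1-containing species. Those would be nearly absent from all six of your cultures. This does not prove that every complex contains every subunit, but an approximate input does not require that proof.

You could conclude that the extracted enzyme is essentially fully assembled in both media. Any breakage by the dye would only mean that assembly was higher than it appeared, and rounding from 0.97 uses just three of your ten points. Enter 1.0 for both glucose and galactose.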